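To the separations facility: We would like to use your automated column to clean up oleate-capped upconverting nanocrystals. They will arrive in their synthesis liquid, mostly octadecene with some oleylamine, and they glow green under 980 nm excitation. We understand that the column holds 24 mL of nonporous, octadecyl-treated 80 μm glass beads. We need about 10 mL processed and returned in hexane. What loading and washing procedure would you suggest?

Thank you for the details. Your particles are far smaller than the gaps in our bed, so they will stay only if something ties them to the glass. Aggregating a colloid doesn't ensure that. An oily carrier can do it by coating the packing, but only while the surrounding solvent leaves it as a second phase.

This is how CdSe/ZnS dots in octadecene are captured. Loading those with ethanol gives less oil on the beads and agglomerates that won't adhere by themselves. Your material is untested, but with the same carrier and a hydrophobic coat, we suspect that a standard ethanol precipitation would send part of your batch into our waste bottle.

We therefore suggest loading with methanol, which is immiscible with the oil, and reserving ethanol for the end. First we will shake small portions with beads and each solvent, viewing them in an enclosed 980 nm setup in place of our UV lamp. A suitable solvent should put the emission on the beads, with no drifting flocs or droplets.

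If methanol passes, we will condition with it and load a 2 mL trial portion alongside it. Our wash unit, VE, is the volume that elutes 99.5% of a dye pulse. We will apply about 2 VE of methanol, then about 0.5 VE of the more strongly extracting ethanol, ending that wash early if particles break through, and finally elute with hexane.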